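Photolabelling is meant to find where a drug binds a protein. A light-activated analogue marks the sites, and we usually believe only those where excess drug blocks the marking. With weak, greasy drugs, a real site can fail that test, possibly because the analogue holds on more tightly.

Immunologists, meanwhile, often count transferred helper T cells by their surface marker, CD4. In tumour-bearing mice, many of those cells can lack CD4 within a week, so the count omits them, although they are the better killers. Both methods demand a credential that some real members don't have.

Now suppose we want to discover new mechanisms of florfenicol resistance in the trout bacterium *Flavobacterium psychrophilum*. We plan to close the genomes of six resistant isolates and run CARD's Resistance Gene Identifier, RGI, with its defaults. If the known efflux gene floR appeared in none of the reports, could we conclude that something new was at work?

We too are demanding a credential, and anything real that lacks it will look absent. In place of blocked labelling or CD4, ours is an alignment bitscore above a preset cutoff. We could spend a year hunting a new mechanism in isolates that carry a familiar gene.

In this species, a full-length floR with 99% protein identity can fall just short. RGI calls it Loose, and by default doesn't print it. So before claiming novelty, rerun with `--include_loose`. Keep hits with at least 80% identity and 80–120% of the reference length, treating those as starting values, and confirm that the alignment covers most of the reference. Then run ResFinder on all six, keeping imperfect matches, and settle disagreements by direct alignment.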